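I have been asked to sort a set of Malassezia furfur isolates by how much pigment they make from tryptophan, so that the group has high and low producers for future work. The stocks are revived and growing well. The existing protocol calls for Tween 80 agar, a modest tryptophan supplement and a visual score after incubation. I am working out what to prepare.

The base is my biggest decision. At up to 0.5 mg/ml tryptophan, Tween 80 agar may put an able producer at the bottom of my list. Pigment varies with strain and needs more than the right nitrogen: separate carbon and inorganic sulfur both help. The agar's lack of added sulfur might be to blame, though that is unproven.

I will therefore start with minimal plates. Each litre takes 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. I want 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C, read on days 4 and 8, wherever colour is still unsaturated.

I must also pour peptone-free mDixon for retesting the pale ones. Evidence on these media is thin and neither is proven better, so seeing both is my check.

For finalists, I will divide blank-corrected supernatant OD400 by culture OD600 to allow for growth, then confirm indoles by LC-MS. "Low" has to hold on both bases.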